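Can the stronger mouse have the worse walk? After spinal cord compression, it can. Mice that swim better may take shorter, wider steps, probably because they feel more pain and guard their paws. The gait score listens to two things at once, and the group with more of the unwanted one is misjudged.

Keep that in mind for a job with plants.

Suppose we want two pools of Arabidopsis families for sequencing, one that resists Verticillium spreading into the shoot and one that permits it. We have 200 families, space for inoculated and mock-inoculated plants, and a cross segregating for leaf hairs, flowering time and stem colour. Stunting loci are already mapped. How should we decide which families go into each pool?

You may be reaching for a ruler. But height loss is our gait score, a visible sign that answers to more than the property we want, and developmental pace is our pain. The direction has to be learned from the plants: slow families tend to be more stunted and less colonised. Pool by appearance, and your supposedly resistant pool will probably be richer in early families and somewhat richer in fungus.

Nor can you assume that stunting is neutral because it has its own loci. Two traits can be connected through development time. So record days to maturity in the mock plants, correlate that with relative height and with colonisation, and multiply. Two negatives give a positive, plausibly about 0.3, but get your own figure. Then build the pools on colonisation itself, plating shoot tips at first fruit maturity. The mice can be put in water to unload their paws, but plating doesn't remove the association with timing, so compare any loci you find with those for development.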